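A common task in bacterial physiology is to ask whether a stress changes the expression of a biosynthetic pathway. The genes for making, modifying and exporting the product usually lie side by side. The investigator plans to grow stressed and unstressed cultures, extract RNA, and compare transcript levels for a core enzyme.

Adjacent genes need not give matching answers. In one Microcystis strain deprived of nitrogen, microcystin per cell decreases while RNA-seq counts for its cluster decrease, increase or hold apparently steady, depending on the gene. Elsewhere, agreement has to be demonstrated. Without a marker validated for the strain and stress, follow all cluster genes by strand-specific RNA-seq, together with product per cell, in three cultures per condition, daily through stress and recovery. Its advantage over sparser sampling is unmeasured. Confine any one-gene finding, particularly a negative one, to that gene.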